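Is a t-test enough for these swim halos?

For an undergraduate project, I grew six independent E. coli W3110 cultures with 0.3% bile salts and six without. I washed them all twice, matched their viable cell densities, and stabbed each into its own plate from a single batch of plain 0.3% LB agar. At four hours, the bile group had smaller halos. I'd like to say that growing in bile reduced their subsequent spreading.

Yes. Halo comparisons become misleading when bile is an ingredient of the plates, where it can make the agar softer. Your washed cells all went into the same plain medium, so both groups faced equivalent gels and no agar adjustment is needed.

Average two perpendicular diameters per halo, plot all twelve values, and run Welch's t-test with six cultures per group. Give the difference in means and its confidence interval. If that supports a reduction, your wording is right, since it describes spreading after an earlier exposure.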